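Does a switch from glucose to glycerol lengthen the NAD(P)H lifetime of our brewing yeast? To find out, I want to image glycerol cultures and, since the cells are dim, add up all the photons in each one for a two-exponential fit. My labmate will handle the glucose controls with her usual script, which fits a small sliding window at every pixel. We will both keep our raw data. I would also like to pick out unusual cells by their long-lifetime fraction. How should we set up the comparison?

A quick comparison could credit glycerol with a lifetime increase produced by your two scripts. At low counts, sliding-window fits of cultured cells can underestimate lifetimes, and pooling largely removes that bias. Your unusual cells could also be nothing more than unstable fits. In healthy retinal pigment epithelium, single-cell components repeat poorly even after pooling. Yeast may behave differently, and laboratories do not all see the same thing, so begin with your own files.

1. Run both scripts on a few recordings from each medium and note the gap in mean lifetime. Do this even if the residuals look fine and lifetime shows no trend with brightness. The gap can change with the fitting algorithm and shrink when photons are plentiful.

2. Adopt one procedure for both media, at comparable photon counts. Segment complete cells, trim one pixel from their edges, and sum the raw histograms within each.

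3. Keep cells with 300 photons or more, and fit two exponentials by maximum likelihood.

4. Convert the same histograms to phasors. With N photons in a cell, n(t) in each time bin, and ω equal to 2π times the laser repetition frequency, g = Σn(t)cos(ωt)/N and s = Σn(t)sin(ωt)/N. Calibrate with a known lifetime standard. Pooling nudges phasors too, so the controls need identical treatment.

5. Separate the trial recordings into two sets of alternating frames. Plot one half against the other, cell by cell, for g, s and each fitted quantity.

6. Compare the media using image averages of the mean lifetime, component lifetimes and fractions, across replicate cultures.

7. Look for unusual cells on the g and s plot. The attraction of phasors is their repeatability. Fitted values can still be better at classifying metabolic states in culture, so retain any that agree well in step 5.

Send both sets of cultures through the whole-cell script, and select cells by long-lifetime fraction only if it passes that test.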